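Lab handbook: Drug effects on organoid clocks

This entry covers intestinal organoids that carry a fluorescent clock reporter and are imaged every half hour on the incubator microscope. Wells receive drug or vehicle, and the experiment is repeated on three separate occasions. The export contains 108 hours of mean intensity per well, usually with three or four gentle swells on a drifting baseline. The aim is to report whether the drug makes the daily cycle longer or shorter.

Most people would fit a cosine and quote its p-value. However, a few shallow cycles can change shape enough that different estimators give significant effects of opposite sign. Steps 3 and 6 therefore matter most.

1. Remove spikes and the first 12 hours, subtract a centered 24-hour moving average, and smooth over three hours. This limits transients, drift, and noise. Use hours 24 to 96 throughout, so that every estimator sees identical data.

2. Separately, remove an exponential trend from each raw trace and test whether its circadian spectral peak exceeds a background proportional to 1/frequency². Report the fraction passing per group, because barely rhythmic controls make a poor reference.

3. Measure each period five ways. Fit y = A·exp(−kt)·cos(2πt/τ + φ) for the period τ, then take the mean spacing of peaks, troughs, upward mean-crossings, and downward mean-crossings. Keep them apart, since averaging hides conflict. Another sinusoidal fit adds little, because it assumes the same shape.

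4. Divide the standard deviation of each well's five estimates by their mean, and plot this by group to show sensitivity to method. A few percent is reassuring and around a tenth is concerning, although neither is a validated cutoff.

5. Compare group means for each estimator with 10,000 label permutations, shuffling within each experiment to respect batches. Multiply the p-values by five for a Bonferroni correction. Small values do not exclude bias shared among wells.

6. Report all five differences. When signs agree, give the direction and range, even if some miss significance. Call a lone effect tentative. When significant effects conflict, write that no consistent period change could be established because the direction depended on the method.

7. Confirm with another reporter or longer imaging, since evidence on such reversals is narrow and identifies no best estimator. Amplitude and damping can also depend on method, so check fitted values against peak-to-trough heights and 1 − (second-cycle amplitude/first-cycle amplitude), respectively.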